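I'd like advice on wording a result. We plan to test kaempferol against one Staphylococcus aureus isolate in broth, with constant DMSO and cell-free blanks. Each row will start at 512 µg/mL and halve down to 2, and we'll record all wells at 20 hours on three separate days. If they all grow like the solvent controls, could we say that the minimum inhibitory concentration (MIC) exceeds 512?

A "greater than" claim for a poorly soluble compound always makes me look at the doses behind it. Activity can fade as concentration climbs, possibly through precipitation. Some flavonols inhibit S. aureus across just one or two dilutions, so a test confined to the top can miss them.

That error requires an unexamined range in which the window could lie. Your rows descend in twofold steps to 2 µg/mL and every well is read, so you will already have looked there.

Yes, report "MIC > 512 µg/mL", stating the range, isolate and incubation time. Kaempferol results vary among labs and strains, and your design is exactly the check that this calls for, so run it unchanged.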